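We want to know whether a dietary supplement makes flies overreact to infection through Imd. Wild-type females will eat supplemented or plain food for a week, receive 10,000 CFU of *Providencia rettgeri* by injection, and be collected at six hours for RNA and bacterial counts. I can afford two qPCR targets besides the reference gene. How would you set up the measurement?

You need to tell a big response from a bigger one. That takes an indicator with range to spare, because one that is nearly full gives the same answer for both. The customary choice, Diptericin, is probably close to full in this infection, although that is unconfirmed. If the supplement weakens a restraint on Imd, you could wrongly report that it has no effect.

When such restraints are removed genetically, Diptericins can stay at wild-type levels under your conditions while *Attacin D* rises. For a diet that is only a lead, and labs differ even over the mutants, but I would make *AttD* your primary target.

Spend the second on *Defensin*. It needs only Imd after *Listeria*, but draws on Toll too after *P. rettgeri*, and this can hide the loss of repression specific to Relish-only transcription. At equal bacterial loads, elevation of both would suggest a general effect, and *AttD* alone a selective one.

Express each as 2^(−ΔΔCt) against infected flies on plain food, with unchallenged groups on both diets. Check the assay with a *pirk* mutant on plain food, and if its *AttD* fails to exceed wild type, try a smaller inoculum before judging the supplement.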